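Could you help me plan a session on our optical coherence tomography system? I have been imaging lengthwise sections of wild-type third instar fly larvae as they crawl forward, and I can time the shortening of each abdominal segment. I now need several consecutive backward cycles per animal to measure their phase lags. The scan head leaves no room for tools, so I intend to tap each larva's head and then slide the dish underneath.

A tap is so brief that the reversal will probably end before scanning starts. Give the larva a stimulus it carries along. Knot a single dental floss filament around its thorax, indenting the cuticle without cutting it, and leave it tied during imaging. This evokes 3–10 backward waves at a stretch, with abdominal phase lags resembling those of the isolated nervous system. Analyze straight runs of at least three waves and describe them as constriction-induced. Tension is not standardized, so confirm under a dissecting microscope that your ties work before booking the scanner.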